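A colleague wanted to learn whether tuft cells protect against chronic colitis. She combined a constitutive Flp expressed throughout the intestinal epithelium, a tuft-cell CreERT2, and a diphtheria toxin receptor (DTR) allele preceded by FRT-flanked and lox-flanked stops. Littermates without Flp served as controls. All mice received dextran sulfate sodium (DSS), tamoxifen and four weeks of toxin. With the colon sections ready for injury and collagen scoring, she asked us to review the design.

Dropping the tissue driver is the customary choice because it matches the Cre allele, but it also removes a possible source of injury from the controls alone. Flp deletes its stop throughout the epithelium. Any read-through of the remaining stop could make ordinary epithelial cells sensitive to repeated toxin, and their loss would be mistaken for evidence that tuft cells are protective. We recommend six steps.

First, list the cells that each driver alone leaves behind one stop. Estimate unwanted killing as population size × fraction recombined × probability of lethal leak. With leak unmeasured, the whole epithelium is a much greater concern than the rare tuft cells.

Second, and most important, repeat the comparison with Flp-plus-DTR littermates lacking Cre. If space permits, also include Cre-plus-DTR mice and mice with both drivers but no DTR. If only the Flp control fits, report that Cre and its insertion are unmatched.

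Third, keep DSS, tamoxifen and toxin schedules identical. Although this Flp needs no induction, tamoxifen has effects of its own, and a control without toxin cannot reveal the damage.

Fourth, score by region as well as overall. DSS mainly injures the colon, especially distally, so small-intestinal damage confined to carriers of Flp and DTR would suggest an artifact.

Fifth, before that repeat, pilot the full schedule without DSS in Flp-plus-DTR mice, with and without toxin. Measure barrier function, cell death and collagen. Absent reporter fluorescence is insufficient, since very little receptor can sensitize a cell.

Sixth, choose the shortest course that depletes tuft cells with little background injury. Revalidate before going beyond four weeks, and change systems if background approaches the expected effect.

These precautions extend sparse evidence from liver, where leak remains a proposed explanation. Her pilot will show whether they matter for this allele in the gut.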